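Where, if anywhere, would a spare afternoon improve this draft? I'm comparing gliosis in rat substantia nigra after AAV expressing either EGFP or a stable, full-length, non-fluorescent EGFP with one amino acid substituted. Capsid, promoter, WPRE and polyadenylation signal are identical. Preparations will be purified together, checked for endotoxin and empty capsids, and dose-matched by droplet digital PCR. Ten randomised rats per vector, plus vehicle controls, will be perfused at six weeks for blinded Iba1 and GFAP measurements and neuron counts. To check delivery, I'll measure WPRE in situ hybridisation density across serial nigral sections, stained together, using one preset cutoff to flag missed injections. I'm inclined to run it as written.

A stable, full-length protein differing by one residue is a close control for EGFP. Both vectors should impose similar burdens of transcription, translation and foreign protein, while shared purification, endotoxin and empty-capsid checks, and matched genome doses cover the main ways one preparation could be more inflammatory. Vehicle animals show what the surgery contributes.

If those checks all passed and the comparison still misled you, the likeliest route would be a delivery measure that treated the groups differently. Native fluorescence obviously would, and an antibody might if the substitution affected its epitope. WPRE hybridisation avoids both problems because its target is identical in the two vectors. It does depend on RNA abundance, so a control with a premature stop or no coding sequence could give a different signal at the same delivered dose. Yours retains the full reading frame and the same regulatory elements, leaving little reason for transcript stability to differ. Staining the sections together makes a common cutoff reasonable.

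A remaining risk is that toxicity removes transduced neurons by six weeks, making a successful injection look weak. That would matter if you divided gliosis by WPRE density or used the signal to claim precisely equal expression. Flagging misses is a much coarser task. A damaged but correctly injected nigra should generally retain signal in surviving cells across the series, whereas a miss leaves little there or places it elsewhere. Destruction severe enough to erase that distinction would be conspicuous in the neuron counts and glial stains you are already collecting, so it is unlikely to pass as a simple miss.

Ten rats per vector may leave a subtle difference unresolved, and the result will describe six weeks rather than the whole course of inflammation. Those are ordinary limits on the conclusion, and an afternoon would change neither. A second delivery assay would mostly repeat what the serial sections tell you. Keep the afternoon and run the study as written.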